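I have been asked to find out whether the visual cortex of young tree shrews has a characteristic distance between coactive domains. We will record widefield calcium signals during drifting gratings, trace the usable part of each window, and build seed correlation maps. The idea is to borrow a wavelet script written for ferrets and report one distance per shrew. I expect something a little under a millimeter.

An answer in that range would not tell me that domains exist. In young, anesthetized ferrets, with grating-evoked interneuron signals and hand-drawn regions, a Morlet search over 0.5–1 mm gives about 0.9 mm even when the map is perfectly flat. I cannot carry that number over to shrews, but it is good reason to learn what my script returns without a pattern.

First I need to see repeating patches, using a broad filter such as 0.05–3.2 mm, because a narrow one can manufacture them. Correlation plotted against distance should bend clearly if the activity is modular, whereas a nearly straight decline points to widespread correlation.

The essential step is to fill each shrew's traced region with one constant value and put it through the identical fit, checking that mean subtraction does not wipe it out. I will compare real and flat results with a paired test and give both, along with the confidence interval of the difference. I will quote a domain distance only if the maps are patchy and depart from their flat counterparts.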